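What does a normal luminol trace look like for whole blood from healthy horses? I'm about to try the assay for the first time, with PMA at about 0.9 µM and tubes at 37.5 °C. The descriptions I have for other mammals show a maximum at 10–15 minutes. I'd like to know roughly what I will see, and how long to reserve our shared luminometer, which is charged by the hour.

**Best answer:** Plan for a slow climb. With that dose and temperature, horse whole blood peaks at around 50–60 minutes. The figure is known from equine patients, mostly warmbloods with gastric ulcers, so treat it as a starting estimate for healthy animals. If you stop while the signal is rising, you will underestimate both its height and its total.

Since you pay for time, check the timing once before making regular bookings. Read blood from three or four horses every 5 minutes for up to 120 minutes, with buffer controls, keeping the tubes warm and dark between readings. The delay could come from the species or from the protocol, so include one extra tube per horse with tenfold more PMA and a matched solvent concentration. If that tube peaks much earlier, each dose needs its own window.

A short booking is fine if your own curves peak and fall within it in every group you will compare. Otherwise, reserve 90 minutes for routine runs, and extend that whenever the slowest trace has yet to turn downward.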